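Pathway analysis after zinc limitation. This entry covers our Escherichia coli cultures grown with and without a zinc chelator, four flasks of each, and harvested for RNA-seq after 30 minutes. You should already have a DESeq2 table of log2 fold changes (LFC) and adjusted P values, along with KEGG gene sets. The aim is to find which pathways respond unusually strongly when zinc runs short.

1. Gather several hundred diverse E. coli expression profiles, because raw rankings favor habitually variable genes and bury constrained ones.
2. Fit each gene's standard deviation of log2(RPKM + 1) against its mean by LOESS, removing abundance effects. Residual plus average fit gives transcriptional plasticity (TP).
3. For significant genes, fit log10|LFC| against log10(TP) by LOESS, separately by direction, to estimate expected movement.
4. Run enrichment on sign(LFC) × (10^residual + 10^(mean fit)), which rewards exceeding that expectation.
5. Report conventional rankings too, and confirm new hits, because validation is limited.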